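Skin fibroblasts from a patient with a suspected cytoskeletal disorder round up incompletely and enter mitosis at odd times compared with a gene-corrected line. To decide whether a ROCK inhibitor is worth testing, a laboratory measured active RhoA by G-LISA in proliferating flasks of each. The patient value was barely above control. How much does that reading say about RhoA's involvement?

The abnormality appears around mitosis, yet most cells in those flasks were nowhere near dividing.

Let each control cell contribute activity a. If a fraction f of patient cells contributes ka and the rest contribute a, their mean is a(1 − f) + fka. Dividing by a gives R = 1 + f(k − 1). With f at 0.1, even a tripling yields just 1.2. The remedy is to increase f by enriching the affected phase.

For both lines, prepare vehicle-treated cultures, G1/S cultures by double thymidine block, and G2 cultures using about 9 µM RO-3306 for 16–20 hours. Match serum and density, and check DNA content and survival. Lyse on ice as the block ends, since release lets the lines drift into different phases. Compare equal protein within each condition across three or more independent experiments.

G2 is the leading candidate only on the strength of one Rac1-null model, so these fibroblasts could differ elsewhere. Testing Y-27632 on unsynchronized divisions remains worthwhile and avoids artifacts of arrest.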